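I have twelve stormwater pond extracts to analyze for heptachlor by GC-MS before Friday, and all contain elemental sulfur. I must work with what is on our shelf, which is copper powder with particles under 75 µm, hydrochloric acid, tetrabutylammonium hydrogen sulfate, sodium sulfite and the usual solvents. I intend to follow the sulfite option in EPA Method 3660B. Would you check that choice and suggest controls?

A quick result obtained with your copper could show too little heptachlor, because the cleanup itself can degrade it. Avoiding copper is needlessly cautious when the metal is coarse, 10–40 mesh granules that are acid-activated, well rinsed and used cold. Yours is under 75 µm, so the standard warning about powder applies. Go ahead with sulfite.

1. Prepare the tetrabutylammonium sulfite reagent and carry out the treatment and water wash as Method 3660B directs.
2. Take three heptachlor standards and a blank through the procedure. Sulfite can cause losses of its own, and the blank may reveal plasticizers.
3. Add internal standard after treatment, and also to an untreated standard. Express each treated peak-area ratio as a percentage of the untreated ratio.
4. Treat spiked and unspiked portions of one pond extract, and compare their difference with the amount added.
5. Inspect m/z 64 and 256 to make sure the sulfur peak is gone.

If those controls meet your laboratory's limits, process the remaining extracts.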